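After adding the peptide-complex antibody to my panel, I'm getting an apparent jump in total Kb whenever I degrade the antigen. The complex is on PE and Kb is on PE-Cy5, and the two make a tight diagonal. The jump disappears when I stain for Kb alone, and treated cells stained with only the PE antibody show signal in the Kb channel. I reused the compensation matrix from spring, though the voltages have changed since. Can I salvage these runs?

Probably, provided you have the raw FCS files and the signals stayed on scale. The jump is almost certainly undercompensated PE spilling into the PE-Cy5 channel. Degradation increases the peptide complex, PE gets brighter, and the excess is read as Kb. Your PE-only sample shows this directly, and the spring matrix stopped being valid when the voltages changed.

Compensation can be replaced after acquisition. If your PE-only treated cells were recorded at the same settings as the runs, use them to calculate the PE spillover, with unstained treated cells as the negative. Your Kb-only sample can supply the reverse correction. Otherwise, read the voltages from the file metadata and acquire fresh single stains for every colour at those settings on the same instrument. Use the same PE-Cy5 vial, because tandems vary between lots and with age, and make sure the controls are at least as bright as your samples. Runs at different voltages each need their own matrix.

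After recompensating, PE-positive and PE-negative cells in the PE-only sample should have the same median in the Kb channel, and the full panel should agree with your Kb-only result. Don't adjust the matrix by eye to flatten the diagonal in double-stained samples, since some real correlation is expected.

If either channel was saturated, only compensated values were saved, or the instrument has changed substantially, I'd drop the total Kb values from those runs and rely on the Kb-only stains. The PE results may still be usable, but check for PE-Cy5 signal leaking into that channel first.

Next time, move Kb to a well-separated dye such as BV421, or FITC if you have no violet laser, and keep PE for the scarce complex. Run fresh compensation controls and a treated sample lacking only the Kb antibody. Since both antibodies bind Kb, also check once that they don't compete by comparing single and combined staining on peptide-pulsed cells. If they do, stain parallel wells.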